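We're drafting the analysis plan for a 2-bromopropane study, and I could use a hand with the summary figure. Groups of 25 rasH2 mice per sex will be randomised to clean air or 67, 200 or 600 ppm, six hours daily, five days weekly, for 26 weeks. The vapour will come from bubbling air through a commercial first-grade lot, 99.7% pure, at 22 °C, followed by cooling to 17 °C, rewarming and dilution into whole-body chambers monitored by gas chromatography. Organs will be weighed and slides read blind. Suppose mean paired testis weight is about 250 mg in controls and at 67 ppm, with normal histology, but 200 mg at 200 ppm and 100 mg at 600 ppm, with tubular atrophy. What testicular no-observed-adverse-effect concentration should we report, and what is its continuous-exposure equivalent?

The first consideration is whether the injury can be attributed to 2-bromopropane itself. At 99.7% purity, impurities carried over in proportion would total roughly 0.6 ppm at the 200 ppm level and 1.8 ppm at 600 ppm. A volatile impurity could be enriched early in bubbling, but it would still need to be a far more potent testicular toxicant than the parent to explain these changes. Decomposition over 26 weeks is possible in principle, but generation at 22 °C is mild, and appreciable breakdown would be likely to show in the chamber chromatography. Since 2-bromopropane is itself an established testicular toxicant, there is little reason to invoke another chemical. The cooling and rewarming steps stabilise the vapour concentration and guard against condensation.

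The second consideration is whether the smaller testes at 200 ppm could merely reflect lower body weight. Testis weight is relatively well preserved during moderate growth suppression, so a 20% fall would require substantial general toxicity. With tubular atrophy and progression to a 60% fall at 600 ppm, the change should be treated as adverse. At 67 ppm, both weight and histology match the controls.

The testicular no-observed-adverse-effect concentration to report is therefore 67 ppm, with 200 ppm as the lowest-observed-adverse-effect concentration. Its continuous-exposure equivalent is 67 × 6/24 × 5/7, or about 12 ppm, which corresponds to about 60 mg/m³ at 25 °C. The same adjustment turns 200 ppm into about 36 ppm. The figure can plot paired testis weight against concentration, show atrophy incidence alongside, and mark both levels, using measured chamber means if they differ materially from target. The 12 ppm value should be labelled as a duration-adjusted concentration for testicular weight and histology in mice, before any human extrapolation or uncertainty factors.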